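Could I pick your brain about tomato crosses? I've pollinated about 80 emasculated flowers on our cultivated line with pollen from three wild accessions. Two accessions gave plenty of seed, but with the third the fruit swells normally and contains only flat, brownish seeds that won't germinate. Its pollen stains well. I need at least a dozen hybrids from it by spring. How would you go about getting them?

I'd use embryo rescue. Normal fruit with flat seeds suggests that fertilisation works but the endosperm fails, as is typical with Solanum peruvianum and S. chilense.

- Pollinate another 50 to 100 flowers now, using several donor plants because they vary in crossability. Keep the cultivar as mother, since the reciprocal usually fails in the style.
- Open a few fruit every five days from about day 20 to 40, then concentrate on the latest stage before the seeds brown.
- Sterilise the fruit in 1% hypochlorite for 15 minutes, rinse, and dissect the plumpest seeds.
- Put embryos on half-strength MS with 2 to 3% sucrose and 0.8% agar at 25°C, dark for the first few days. Torpedo stage or later does best, and you may open hundreds of seeds for a handful.

If the embryos are too small, culture cut immature seeds on callus medium and regenerate shoots, allowing two or three extra months. Also let spare fruit ripen and sow any rare plump seeds. A bridge line is the last resort, as it probably won't meet your deadline.

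Aim for twenty plants to cover weaning losses, and confirm them with a codominant marker. If your dozen needn't be genetically distinct, cuttings will make up the numbers within weeks.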